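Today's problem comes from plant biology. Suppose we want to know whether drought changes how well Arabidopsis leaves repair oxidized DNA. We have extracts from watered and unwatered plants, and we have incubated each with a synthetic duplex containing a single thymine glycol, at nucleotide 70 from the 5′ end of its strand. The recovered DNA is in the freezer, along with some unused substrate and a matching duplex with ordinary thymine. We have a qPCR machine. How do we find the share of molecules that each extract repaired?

Your first thought is probably to set a primer a little way back and let the polymerase run into the damage. But Taq gets through thymine glycol often enough that untouched substrate can look several percent repaired.

So lay the primer over the lesion and end it one nucleotide beyond. Its second-to-last base is an A facing nucleotide 70, and its 3′ base pairs with nucleotide 69. We call that position +1. You might expect this to carry the enzyme over the obstacle, yet damaged DNA comes up about five or six cycles late. Perhaps the distorted end acts like a mismatch, though that is untested.

Now write this down as well: use Taq without proofreading. A proofreading enzyme leaves you only about one cycle.

The advantage of +1 over ending before or opposite the lesion rests on one sequence context. Try −1, 0, +1 and +2 on your pure damaged and undamaged DNA, and take the widest gap that still lets the undamaged DNA amplify efficiently.

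Next, add touchdown, with ten cycles descending from 64 to 60 °C and thirty more at 60 °C. If you need further separation, make the 3′ base a locked nucleic acid. One slows the reaction, and two nearly stop it. Titrate the input, beginning between 1 attomole and 1 femtomole, since too little invites false positives and too much amplifies during touchdown. Make sure the complementary strand cannot amplify, for instance by having its 3′ end blocked and the other primer's site left out.

For every sample, including an undamaged control handled alongside, also amplify a lesion-free stretch of the same molecule. Subtract that reference Ct from the test Ct, then subtract the control's difference to get ΔΔCt. With near-perfect doubling, apparent repair is f = 2^(−ΔΔCt). Your unused substrate gives the background b, and you report (f − b)/(1 − b).

Finally, check that known mixtures resolve the differences you expect from drought. And remember that you have measured repair of synthetic DNA, which may differ from repair in leaf chromatin.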